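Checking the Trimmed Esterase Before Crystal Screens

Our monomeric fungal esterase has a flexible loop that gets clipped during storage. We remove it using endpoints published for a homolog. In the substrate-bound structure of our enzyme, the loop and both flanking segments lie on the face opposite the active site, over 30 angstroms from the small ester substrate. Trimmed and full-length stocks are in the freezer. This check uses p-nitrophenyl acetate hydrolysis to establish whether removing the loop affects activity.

The usual approach is to compare the published deletion directly with wild type, and its weakness is that the cut may also remove a hinge residue that positions the substrate. Where an endpoint lies near the substrate, an interior deletion, a single-residue add-back and an alanine mutant are needed to identify what caused any defect. Here, both ends of the loop are on the far side of the protein and cannot touch the bound ester. The direct comparison is appropriate, so use the two existing stocks.

1. Check purity on a gel and measure each concentration with its own extinction coefficient. Clipped full-length protein makes a poor reference, and a deletion can change absorbance.
2. Run gel filtration and a thermal melt. Even a distant deletion can disturb folding, which would lower activity for a different reason.
3. Prepare matching enzyme dilutions spanning about a thousandfold. This gives measurable rates even if the proteins differ greatly.
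4. Add the same amount of fresh substrate to each well and follow absorbance at 405 nm, keeping pH and temperature fixed. The product's color depends on pH.
5. Subtract the slope of an enzyme-free blank from each initial slope, because the ester also hydrolyzes spontaneously.
6. Within the range where rate is proportional to enzyme, divide each rate by the molar enzyme concentration. Express the trimmed value as a fraction of the full-length value to show how much activity remains.
7. Repeat on another day, so that differences can be judged against ordinary assay variation.

If activities agree, record the loop as dispensable for hydrolysis of this ester and proceed to screening. If the trimmed protein is folded but reproducibly slower, record that removing the loop affects activity, probably indirectly. In either case, assay any other substrate separately before making claims about it.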